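A plant biologist would naturally assume that cargo in small coated vesicles is best sought in the fastest spin's pellet. In infected leaves, however, pathogen proteins can be captured mainly from the slower pellet, which is easily thrown away. Plant vesicles probably keep their coats after reaching larger compartments.

A genome analyst may likewise trust software to preserve sequence while sorting it into parental copies. Yet one program silently clips ends that fail to align, and genes there seem to be missing. In both cases, routine processing removes a particular class of material, and does so on every repeat.

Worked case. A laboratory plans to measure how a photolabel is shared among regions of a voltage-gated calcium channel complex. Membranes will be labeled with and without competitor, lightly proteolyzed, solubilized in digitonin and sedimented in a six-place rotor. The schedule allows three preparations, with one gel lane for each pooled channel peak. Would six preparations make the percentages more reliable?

Pooling the peak is the selective step, and the unpooled fractions are the counterpart of the slow pellet and the clipped ends. If a labeled domain comes loose, the retained regions will take too large a share. Extra preparations would only narrow the error bars around the wrong values.

A nicked complex can sediment like the intact one despite shedding a large, heavily labeled fragment. This is known from a single ryanodine receptor fragment, probably released by detergent, and needs testing in this channel.

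Spend the first preparation on three matched gradients: undigested material, and digests labeled with and without competitor. Budget lanes for every fraction and pellet. Upper fractions may contain unrelated labeled proteins, so identify competable bands before adding them in. Sum each fragment's competable signal, corrected for loading, and check the total against undigested protein. Compare the bands with a directly loaded digest of labeled, purified channel, and only then decide which fractions the replicates must include.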